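Would scanning ten more blocks reveal collagen that the first one missed? In muscle embedded in Technovit 9100 resin, collagen's X-ray peaks can be absent while the muscle filaments still register. The evidence is limited and the cause unknown, but embedding is implicated. Whenever preparation removes a signal, repetition can simply reproduce the omission.

That brings me, dear colleague, to your proposal.

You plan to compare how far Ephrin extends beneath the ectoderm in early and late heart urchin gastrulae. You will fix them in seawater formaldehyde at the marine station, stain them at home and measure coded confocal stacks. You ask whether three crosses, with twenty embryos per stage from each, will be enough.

All your replicates share one treatment, so their agreement cannot tell you what it has taken away. Your crosses correspond to the resin blocks, and bright cell bodies to the surviving muscle signal. What may drop out is ligand on thin basal projections. Both stages would then give short, consistent distances, and you could miss a real change.

In the sea urchin where this is known, those projections, called cytonemes, reach 15 µm and bear most Ephrin signal. Formaldehyde in seawater or ordinary buffer loses them, as does methanol, with no warning from the ectodermal staining. Cytoskeleton-stabilizing PEM fixative retains them. Your species needs its own test, so settle fixation before numbers.

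Use your first spawning to compare seawater formaldehyde with fresh 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Remove nearly all the seawater, add at least 20 volumes, and leave for 20 minutes. Stain with phalloidin and look for long basal threads within an intact blastocoel. Then measure Ephrin in the better preparation, and use its variation between crosses to choose your sample size.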